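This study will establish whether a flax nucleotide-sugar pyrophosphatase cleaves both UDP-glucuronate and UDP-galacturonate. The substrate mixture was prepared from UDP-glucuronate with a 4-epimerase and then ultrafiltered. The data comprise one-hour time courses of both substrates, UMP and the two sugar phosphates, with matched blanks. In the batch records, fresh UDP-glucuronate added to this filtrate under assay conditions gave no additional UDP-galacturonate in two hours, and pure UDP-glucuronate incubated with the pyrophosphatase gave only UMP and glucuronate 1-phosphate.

Acceptance will be judged from substrate depletion with matching product formation. That reading misleads when epimerase survives filtration and converts an unused isomer into the one being consumed. Here, added UDP-glucuronate did not epimerise in the filtrate over twice the assay duration, and the pyrophosphatase preparation produced no epimerised material. The standard analysis therefore applies, with no further treatment of the mixture.

Peak areas will be converted to concentrations using standards. Each substrate's loss will be corrected for breakdown in the blank lacking pyrophosphatase at the same time point. The corrected loss will then be compared with the gain in the corresponding sugar phosphate, and the combined loss with the gain in UMP.

An isomer will be classed as a substrate if its depletion exceeds that in the blank by more than measurement error and its product accounts for the difference. An isomer with neither measurable loss nor product will be reported as not detectably cleaved under these conditions, with the detection limit stated.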